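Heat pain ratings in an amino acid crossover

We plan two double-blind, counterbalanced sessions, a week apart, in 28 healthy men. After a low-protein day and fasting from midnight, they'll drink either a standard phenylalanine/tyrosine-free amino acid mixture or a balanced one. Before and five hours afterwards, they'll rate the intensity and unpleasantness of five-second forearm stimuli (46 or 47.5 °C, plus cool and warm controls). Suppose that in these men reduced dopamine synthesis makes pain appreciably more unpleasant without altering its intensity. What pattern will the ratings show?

The five-hour interval is the detail to check, because a single drink has to have lowered dopamine precursor availability by the time of testing. The amino acid load stimulates protein synthesis, which draws down circulating phenylalanine and tyrosine, while the other large neutral amino acids compete with what remains for entry into the brain. Plasma levels typically fall by roughly half or more and are lowest at about four to six hours. The low-protein day and overnight fast support this, and the balanced drink supplies both precursors. Testing therefore falls when the sessions should be well separated, and a week is ample for recovery.

Given the supposed effect, unpleasantness ratings at 46 and 47.5 °C will rise more from baseline, or fall less, after the depleting drink than after the balanced one. Intensity ratings will be higher at 47.5 than at 46 °C but will change similarly in both sessions, and the painless cool and warm stimuli should show little or no drink effect. The expected result is a drink-by-time interaction for the unpleasantness of painful heat, with none for its intensity.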